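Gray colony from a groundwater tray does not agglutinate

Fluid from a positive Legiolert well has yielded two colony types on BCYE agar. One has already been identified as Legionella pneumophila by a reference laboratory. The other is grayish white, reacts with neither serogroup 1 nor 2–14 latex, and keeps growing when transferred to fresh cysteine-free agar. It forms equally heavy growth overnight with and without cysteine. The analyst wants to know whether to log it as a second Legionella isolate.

Log the second colony type as non-Legionella accompanying flora, following the usual reading of the paired plates.

Growth without cysteine and a negative latex test can sometimes mislead together. That concern arises when an isolate forms typical Legionella colonies over several days on BCYE and grows more slowly and sparsely without cysteine, even on subculture. Such an isolate should be held as presumptive L. pneumophila until mip qPCR or MALDI-MS settles its identity.

Here, growth is heavy after one night, and removing cysteine makes no difference. Legionella is a slow, fastidious grower, and even the atypical isolates do visibly worse without cysteine. This organism does not behave that way, so it needs no extra identification work to exclude it.

Write down the incubation time, the growth on both media and the latex results, and close the work on this colony. Report the sample as confirmed L. pneumophila on the strength of the first isolate, using the tray count as usual. Finding another organism in the same well does not undo that identification.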